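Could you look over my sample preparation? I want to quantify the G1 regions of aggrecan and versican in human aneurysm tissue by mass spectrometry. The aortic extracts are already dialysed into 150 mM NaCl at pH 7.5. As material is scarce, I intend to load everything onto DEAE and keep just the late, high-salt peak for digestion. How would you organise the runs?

Save some extract before loading, and make that your G1 sample. Much of the G1 in diseased aorta can be cut free of the glycosaminoglycan-bearing region, so it misses the late peak. With only around threefold proteoglycan enrichment to offset this, your G1 signal will probably drop.

Begin with a small pilot, since peptide-specific losses are unknown. Keep every fraction, deglycosylate and trypsinise identically, and inject matched peptide amounts. Calculate late-peak/extract ratios separately for G1 and C-terminal G3. G3 tends to increase, so one combined value could mask both movements.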